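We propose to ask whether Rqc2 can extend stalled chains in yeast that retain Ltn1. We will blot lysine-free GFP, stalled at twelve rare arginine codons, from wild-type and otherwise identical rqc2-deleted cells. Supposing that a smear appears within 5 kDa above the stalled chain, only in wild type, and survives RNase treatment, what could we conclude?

Many readers will suspect ubiquitin, but even one copy adds about 8.5 kDa, too much for this smear. More interesting is the blanket replacement of a residue, which can damage functions beyond its target, as when stripping aromatics from TDP43 to stop droplets also separately impairs splicing.

Such damage misleads when a missing signal is being interpreted. Lysine-free GFP accumulates poorly, possibly through misfolding, and this reporter shows no aggregates in plain extracts, so an aggregation study would need Protein A ZZ with a ribozyme. Your claim rests on a signal being present. Having less GFP could make the smear fainter, but could not create Rqc2-dependent extensions.

Keep the reporter and run the two strains side by side. That result would support the conclusion that Rqc2 adds tails to these chains with Ltn1 present.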